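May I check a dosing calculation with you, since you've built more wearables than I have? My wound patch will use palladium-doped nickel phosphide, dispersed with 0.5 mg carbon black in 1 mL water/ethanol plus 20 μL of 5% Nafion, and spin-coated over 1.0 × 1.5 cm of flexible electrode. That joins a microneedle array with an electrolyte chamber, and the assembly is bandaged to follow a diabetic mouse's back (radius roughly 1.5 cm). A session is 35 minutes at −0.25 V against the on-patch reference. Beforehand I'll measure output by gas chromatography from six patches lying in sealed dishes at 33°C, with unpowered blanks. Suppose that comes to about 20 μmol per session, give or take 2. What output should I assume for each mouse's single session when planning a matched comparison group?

I'd assume about 20 μmol of hydrogen per mouse per session, give or take 2, and plan the comparison group around that.

The difference I'd think about is that you measure the patches flat and use them curved. If bending cracked the catalyst film or lifted it off, you would lose active area, and at fixed potential the output would fall. So how much strain is there? Surface strain is roughly the electrode's thickness divided by twice the bend radius. Guessing at a substrate 100 μm thick, a 15 mm radius gives about 0.3%, and doubling the thickness still leaves it under 1%. That is a gentle bend for a thin particulate coating with a polymer binder. The Nafion holds the particles together, and the carbon black provides many parallel conducting paths. A sharp crease would be another matter, but following a mouse's back should leave the area and conductivity essentially unchanged.

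The other conditions carry over well. Your 33°C is close to skin temperature under a bandage, the patch brings its own electrolyte, and the potential is set against its own reference. You are also measuring actual hydrogen from six patches against blanks, so you don't need to assume a catalyst loading or a faradaic efficiency.

Let me check that the number is sensible. At two electrons per molecule, 20 μmol takes about 3.9 coulombs. Spread over 2,100 seconds, that is roughly 1.8 mA, or 1.2 mA/cm² across your 1.5 cm², which is a modest current density for this kind of catalyst.

For the matched group, then, supply 20 μmol at the dressing over the same area and the same 35 minutes. That works out to about 0.57 μmol per minute, or roughly 0.5 mL of hydrogen gas in total.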